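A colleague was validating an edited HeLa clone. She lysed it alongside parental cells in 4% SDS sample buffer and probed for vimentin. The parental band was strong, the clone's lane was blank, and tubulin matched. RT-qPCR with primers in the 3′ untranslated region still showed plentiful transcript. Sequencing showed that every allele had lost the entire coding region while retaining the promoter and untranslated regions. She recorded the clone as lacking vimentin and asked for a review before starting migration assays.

Her reading is correct. Plentiful mRNA beside a blank lane deserves an extraction check when the cells could be making a little protein. SDS sample buffer can underreport a target despite matched loading controls, and in that circumstance it is worth comparing lysis with and without 300 mM NaCl.

Here, however, the coding region is gone from every allele. The clone has no template for vimentin, so there is no hidden pool for a different buffer to recover. The qPCR result fits the edit, because the retained promoter can still drive a shortened transcript containing the primer sites. That RNA cannot encode the protein. Meanwhile, the parental lane shows that the antibody and transfer worked.

She should keep her usual buffer, file the blot with the sequencing results, and note the primer positions so that the RNA signal does not confuse the next reader. The migration assays can go ahead with parental controls and, ideally, a second independent clone to guard against clonal differences.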